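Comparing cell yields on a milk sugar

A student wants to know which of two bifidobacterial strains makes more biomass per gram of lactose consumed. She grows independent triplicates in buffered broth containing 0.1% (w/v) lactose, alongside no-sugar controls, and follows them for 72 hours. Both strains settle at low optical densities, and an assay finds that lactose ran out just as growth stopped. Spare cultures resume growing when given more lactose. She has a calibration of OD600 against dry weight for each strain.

Calculate the yields in the ordinary way, and read the low plateaus as the result of sugar exhaustion. Subtract the medium blank, convert each final OD to grams of dry cells per liter with the appropriate calibration, and subtract the biomass of the no-sugar control. Divide by the lactose consumed, which here is 1 g/L. Compare the strain means and their uncertainty, stating the medium and starting concentration.

A low plateau needs more investigation when strains are graded on an abundant oligosaccharide, customarily 2%. Final biomass can be lower there than at an intermediate concentration, so a capable strain may look mediocre. In that setting, one tests a series from about 0.2 to 2% before assigning grades or blaming acid.

The student's cultures received only a twentieth of that customary amount. They stopped when it was gone and grew again when fed, so excess substrate was plainly not holding them back. Her question concerns biomass per gram consumed, which these sugar-limited cultures measure directly. She can finish the comparison with the data she has.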